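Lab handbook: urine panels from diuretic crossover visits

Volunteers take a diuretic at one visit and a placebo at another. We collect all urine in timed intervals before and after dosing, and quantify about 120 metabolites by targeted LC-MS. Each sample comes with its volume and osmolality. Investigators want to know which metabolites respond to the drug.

Screen before dividing by osmolality. The drug dilutes urine, so division makes any constant signal look like a drug response. Threefold dilution produces a threefold "rise."

1. Review chromatograms from the weakest urines, because software integrates noise too. Count results below the quantification limit for each interval and treatment. Exclude broadly unreliable compounds, or compare them only where measurable.
2. Flag and retain occasional low readings. Censor nondetects, because a substituted constant would inflate on division.
3. Plot log raw concentration against log osmolality. A slope near one justifies dividing, while a flat, narrow band does not. Repeat within each interval and treatment, since real increases can flatten the pooled slope. No cutoff is validated, so weigh slope uncertainty and assay precision.
4. Move compounds that ignore dilution to a separate, undivided table, and note why.
5. Divide the rest (µmol/L) by osmolality (mOsm/kg), giving approximately µmol/mOsm, and model the logarithms.
6. Reinspect profiles resembling 1/osmolality. Compare excretion (concentration × volume) over matching intervals, because normalized differences may not hold as excreted amounts.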